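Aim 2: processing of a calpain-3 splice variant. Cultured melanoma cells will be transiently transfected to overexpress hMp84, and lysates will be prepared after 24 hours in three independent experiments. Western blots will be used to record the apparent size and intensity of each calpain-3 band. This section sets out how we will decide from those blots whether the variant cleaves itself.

In melanoma cells, overexpressed hMp84 yields much the same fragments whether or not its active site works. Counting smaller bands therefore cannot establish autolysis. Each experiment will include empty vector, wild type and the sequenced active-site mutant C42S, transfected in parallel into the same line. Attached and floating cells will be collected separately and run on one gel with a loading check. Fragments found only in the wild type will be scored as depending on its activity, directly or through cell death. Fragments shared with C42S will be excluded as evidence of autolysis or activation.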